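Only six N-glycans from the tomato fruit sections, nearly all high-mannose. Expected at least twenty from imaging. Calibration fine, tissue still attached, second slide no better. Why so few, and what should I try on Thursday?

My best bet is the enzyme, if you used PNGase F. It releases high-mannose glycans but cannot remove those with core alpha-1,3-fucose, which covers most complex and paucimannosidic glycans in tomato. Check your existing spectra for the sodium adduct of Hex3HexNAc2Pent1dHex1 at m/z 1211.42, which should be prominent.

In order, I'd consider these causes:

1. The enzyme has the wrong specificity. Switch to an acidic PNGase such as PNGase H+, using its recommended acidic buffer. PNGase A also tolerates this fucose, but works poorly on intact proteins.
2. Digestion is weak. If you already use an acidic enzyme, check the pH of the spray solution and try a fresh aliquot. For fixed tissue, include retrieval, typically 20 to 30 minutes in hot citraconic buffer near pH 3. For PNGase H+, then dry without a water rinse to keep the section acidic. Incubate for at least two hours at 37°C in a prewarmed, sealed humid box.
3. Sugars and pectin are suppressing a small signal. Fruit is watery and low in protein, so only the strongest glycans may show. Ladders spaced 162 or 176 Da apart point this way. Add graded ethanol washes and two gentle water rinses before retrieval and digestion.
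4. The tissue is unfixed. Plant cryosections can give few or no glycans, possibly because glycoproteins wash out. This doesn't hold everywhere, so if yours are unfixed, start some fruit in 10% formalin today for 24 hours, embed in paraffin and compare the two.
5. The search is missing them. Mammalian lists omit xylose, so search plant compositions with sodium and potassium adducts. You can do this today.

On Thursday, run adjacent sections with your current prep, the acidic enzyme, the acidic enzyme plus extra washes, and no enzyme. Beside each, spot horseradish peroxidase, which carries core alpha-1,3-fucose, and RNase B, which carries high-mannose glycans, at about 1 µg each after washing.

If only RNase B gives glycans, the problem is specificity. If both are weak, it is digestion or detection. If both work but the tissue stays poor, look to fixation, washing and retrieval. Include seeds if you can, since they are richer in protein.

Should the images stay sparse, profile glycans released from a fruit protein extract to learn how many you can realistically expect.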